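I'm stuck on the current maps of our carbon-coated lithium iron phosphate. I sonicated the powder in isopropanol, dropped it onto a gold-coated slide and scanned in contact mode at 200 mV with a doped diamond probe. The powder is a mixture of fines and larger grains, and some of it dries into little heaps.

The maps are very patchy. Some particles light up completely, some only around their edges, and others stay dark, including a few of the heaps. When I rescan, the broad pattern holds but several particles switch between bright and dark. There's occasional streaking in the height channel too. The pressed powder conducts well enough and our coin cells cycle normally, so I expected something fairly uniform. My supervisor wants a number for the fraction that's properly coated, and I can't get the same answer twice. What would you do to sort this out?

I wouldn't quote a coated fraction from these maps. Current needs an unbroken path to the gold, so well-coated particles in heaps can look dark. The switching and streaking suggest loose particles moving, and bright edges can reflect tip sidewall contact.

1. Press a sparse layer into indium foil and blow off loose powder.
2. Use force-mapping current mode if available, otherwise point measurements, starting around 20–50 nN and 200 mV.
3. Check the tip on bare metal between maps to catch contamination.
4. Repeat each map. If switching stops, mounting or dragging was the problem.

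Count at least 100 isolated particles across several areas with a fixed current threshold, separating fines from grains, and report the fraction electrically connected. Any fines under about 20 nm high may light up through leakage to the metal. Some setups leak far less, so check with insulating and conducting particles of similar height before counting those. For actual coating coverage, use TEM with carbon mapping on particles overhanging holes in the support.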